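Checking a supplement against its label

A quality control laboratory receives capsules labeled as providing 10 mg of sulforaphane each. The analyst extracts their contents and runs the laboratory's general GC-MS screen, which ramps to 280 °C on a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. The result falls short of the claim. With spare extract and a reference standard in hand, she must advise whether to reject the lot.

A shortfall counts against a product only if the instrument did not create it. In a hot column, sulforaphane can break down to 3-butenyl isothiocyanate (3-BITC). Cooling the injector leaves those minutes of exposure unchanged.

Begin by getting the analyte out at 150 °C. With helium flowing at 1.5 mL/min, program 1 minute at 60 °C, a 10 °C/min climb to 150 °C, and a 14-minute plateau. Lengthen the plateau if any of the peak falls beyond it. Finish at 20 °C/min to 280 °C and stay there for 10 minutes.

Next, choose a 225 °C inlet and a 20:1 split, for an expected loss under 1%. Splitless injection at 250 °C can destroy more than half. The transfer line can safely remain at 250–290 °C.

Run the reference standard in full scan and display m/z 113 from start to finish. A narrow early 3-BITC peak comes from the inlet and is reduced by more split or less inlet heat. A broad rise before sulforaphane, bearing the same spectrum, comes from the column and demands cooler elution. An analyst who looks only at the early peak will overlook this loss. After eliminating the rise, divide the 3-BITC area by the summed 3-BITC and sulforaphane areas and multiply by 100, aiming below 1%.

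Evidence for column breakdown is qualitative, and short, fast runs may suffer less. To judge the original screen, compare its hump and internal-standard response ratio with those of the plateau program.

Finally, calibrate over the working range against 2,6-dimethylphenyl isothiocyanate, reassay, and convert to milligrams per capsule. Use LC-MS/MS below roughly 25 µg/mL. Before rejecting the lot, validate the assay for these capsules and establish what the label means. Glucoraphanin and protein-bound sulforaphane go unmeasured, so a low free value alone does not disprove the claim.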